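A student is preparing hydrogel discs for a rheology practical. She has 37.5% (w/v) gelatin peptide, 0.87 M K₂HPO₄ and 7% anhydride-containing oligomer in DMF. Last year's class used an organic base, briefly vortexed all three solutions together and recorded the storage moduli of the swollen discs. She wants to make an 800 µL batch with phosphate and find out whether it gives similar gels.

**Question 1. Why should she change last year's mixing routine?**

Concentrated K₂HPO₄ forms a white precipitate on meeting the peptide, probably because the high local salt concentration drives peptide out of solution. Thorough mixing reverses this. However, any oligomer present starts cross-linking while the mixture is still uneven, so the gel ends up non-uniform and has a lower storage modulus. She could then mistake a mixing fault for a shortcoming of the base. Adding phosphate last would also require the precipitate to dissolve during the reaction. Cutting the dose would remove base needed to keep the amines unprotonated and reactive.

**Question 2. Exactly how should she prepare the batch?**

She first adds 80 µL of phosphate to 320 µL of peptide, giving 30% peptide and 174 mM phosphate. She mixes this thoroughly for at least 30 s and continues until it is completely clear. This is the decisive step, and a tube that is still hazy at 30 s is not ready.

She then adds 400 µL of oligomer, starts the timer, vortexes for 5 s and promptly fills the moulds. The final mixture contains 15% peptide, 87 mM phosphate and 3.5% oligomer. Gelation should take roughly three times as long as with the organic base, so she sets her pouring and curing times with a test disc or a rheometer time sweep.

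**Question 3. How can she tell whether it worked?**

She washes her discs alongside organic-base controls and compares swollen storage modulus, water content and salt-corrected dry mass. These should be broadly comparable, though a pre-derivatised oligomer may give less dry mass. The controls matter because the procedure has had little testing across formulations. If her discs are weak, she should first ask whether the premix had fully cleared before the oligomer went in.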